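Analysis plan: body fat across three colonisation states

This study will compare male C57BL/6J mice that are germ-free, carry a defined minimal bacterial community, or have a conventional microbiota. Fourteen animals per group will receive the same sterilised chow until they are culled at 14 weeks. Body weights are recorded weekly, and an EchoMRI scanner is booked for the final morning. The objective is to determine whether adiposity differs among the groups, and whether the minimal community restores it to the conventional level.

**Primary outcome.** Conclusions will rest on the masses of fat depots dissected blind.

**Rationale.** We expect full caeca of about 3 g, 1.5 g and 0.5 g in the three groups respectively. EchoMRI appears to score germ-free caecal contents inconsistently as fat, which may account for a few percent to nearly half of the reading. Even absolute fat mass could therefore look equal when germ-free mice are leaner.

**Rejected corrections.** Subtracting the caecum from body weight does not alter the fat reading. Calibration does not address gut contents, and the error varies too much for a fixed deduction. We will not rescan after caecum removal, because this can itself raise conventional fat readings.

**Collection.**

1. Live mice will be scanned for lean mass, on which the caecum has a modest and fairly consistent effect.
2. At the cull, operator A will weigh each mouse, remove and weigh the full caecum, and pass on the carcass under a code.
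3. Operator B, blinded to group and caecal size, will dissect and weigh interscapular brown, inguinal white and visceral white fat to anatomical boundaries agreed beforehand.

**Model.** Each depot will be compared in grams and then fitted as depot mass = intercept + group effect + slope × size. Size will be live lean mass or, if scanning is unavailable, body mass minus full caecal mass. Total body mass is excluded because about a tenth of it is caecum in germ-free animals. Differences from the conventional group will be given with confidence intervals.

**Check.** Evidence for the interference comes from one laboratory's young males and lacks a chemical reference. We will therefore plot scanned fat against summed depot mass by group, treating elevated or more scattered germ-free values as a sign of it.

**Reporting.** Depots will be presented as an index of adiposity, since they omit some body fat. Should dissection prove impossible, we will state that scans alone cannot establish similar fat mass.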